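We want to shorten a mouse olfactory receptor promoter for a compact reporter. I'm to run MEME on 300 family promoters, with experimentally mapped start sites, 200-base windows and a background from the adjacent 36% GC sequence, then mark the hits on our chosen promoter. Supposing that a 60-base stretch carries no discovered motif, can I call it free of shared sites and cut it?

Misplaced start sites are the usual worry with these genes, but ours are mapped experimentally.

What bothers me is treating silence as absence when the detector has been tuned to the local bias. Features that blend into that bias earn low scores, so modestly enriched ones lose out in a search over all patterns.

My background expects plenty of A and T, which is largely what homeodomain sites consist of. The blank stretch might hold one, and I could delete a functional element as spacer.

So I couldn't call it empty. A composition-matched search can overlook real AT-rich motifs that turn up under a genome-wide promoter background. Before marking anything, I'll add an otherwise identical run against all mouse promoters and pool the two sets. Then I'll test each motif across the family for excess over 10,000 dinucleotide-preserving shuffles, preference for the proximal window over the next one upstream, and conservation, correcting for the number tested. Matches to supported motifs stay in the construct, and since rare sites may escape both searches, I'll compare any shortened promoter with the original.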